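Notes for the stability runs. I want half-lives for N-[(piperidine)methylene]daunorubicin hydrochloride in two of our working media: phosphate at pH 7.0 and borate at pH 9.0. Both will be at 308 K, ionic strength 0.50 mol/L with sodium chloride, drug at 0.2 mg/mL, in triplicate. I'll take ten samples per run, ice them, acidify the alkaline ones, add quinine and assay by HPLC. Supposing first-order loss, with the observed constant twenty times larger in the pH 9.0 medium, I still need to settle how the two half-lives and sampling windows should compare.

For first-order loss, the half-life is 0.693 divided by the observed constant, so what matters is whether those constants represent your media. Phosphate or borate could catalyse degradation and supply part of the twentyfold difference. That would matter if you were assigning the difference to hydroxide alone or predicting stability in other buffers. Here, however, any buffer contribution belongs in the half-life you want. Even a large one leaves the comparison intact, provided you use your working buffer concentrations.

Continued reaction after sampling could distort the faster run, but only if it were appreciable and varied between samples. Icing and acidifying should slow the base-driven loss greatly. Strong acid could cleave the glycoside, although a mildly acidic, cold quench followed by prompt injection makes that unlikely to matter.

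The half-life in pH 9.0 borate will be one twentieth of that in pH 7.0 phosphate, and its sampling window should be twenty times shorter. Cover about three half-lives in each, taking the ten samples at zero and then every third of a half-life, which ends with about 12.5% remaining. Purely as an illustration, a 10-hour half-life in phosphate would mean sampling every 200 minutes for 30 hours, while the 30-minute half-life in borate would mean every 10 minutes for 90 minutes. The ratio alone does not give the absolute times, so set those from a short borate pilot in prewarmed medium. Report each half-life with its buffer, concentration, pH, ionic strength and temperature.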